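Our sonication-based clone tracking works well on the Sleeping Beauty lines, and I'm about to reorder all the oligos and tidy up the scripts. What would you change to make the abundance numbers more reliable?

I'd add a UMI to the linker, if you don't already have one, and leave the working chemistry alone. Shear points undercount large clones because independent molecules start breaking at the same positions, and a UMI separates them. Statistical correction can still leave a dominant clone well short, so check large clones in your older libraries against their read shares, allowing for PCR bias.

1. Order the linker with 10 to 12 random bases, placed so that they are copied into the product and reliably sequenced. Keep your existing ligation end and blocking modification, and have the long oligos HPLC or PAGE purified.
2. Use unique dual indexes, so that hopped reads from a dominant clone don't appear as a rare clone elsewhere. A few staggered spacer lengths on the transposon primer also help base calling through the constant sequence.
3. Keep the input consistent and measure it by Qubit. One microgram is about 150,000 diploid genomes, but precision depends on the molecules recovered, with 100 giving roughly 10% counting error. Split the first PCR across several tubes and use the fewest cycles that work.
4. Count molecules by site, shear point and UMI, merging UMIs one mismatch apart with the directional method in UMI-tools. Check sites for the Sleeping Beauty target dinucleotide, and report raw molecule counts beside the percentages.
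5. Group insertions known to belong to the same clone and average their counts, since summing them inflates multicopy clones.
6. Make a large, aliquoted control from characterised clones at known shares, perhaps spanning 1 to 75% so that it tests saturation. Run it with every batch, along with untransfected DNA.

Before editing the scripts, save one dataset and its output as a regression test, and pin the software and genome versions. If they apply a whole-read identity cutoff, such as 95% in BLAT, compare it on your known clones with filtering on mapping quality and an intact junction, since it can occasionally erase a site whose flank differs from the reference. Keep enough of the old oligos to run both designs on the same three or four samples, so that earlier results remain comparable.

If your pools are highly polyclonal and no site gets beyond a few dozen shear points, UMIs will add little, and your current linker with the sonicLength correction is enough. For a few clones that really matter, junction ddPCR is the best independent check.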